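A neuroscientist would naturally assume that Aldh1l1-CreERT2, a mouse tool for deleting genes in the brain's astrocytes, leaves tongue nerves alone. But I read that the Schwann cells wrapping those nerves express Aldh1l1 too. They can lose the targeted protein, and the consequences get blamed on other cells.

Cdh5-CreERT2 has a similar story. It is supposed to act in blood vessel lining, yet in skin it also reaches the sheaths around nerve bundles, which express Cdh5. Altered nerve branching could then be put down to vessels.

Both tools earned their reputations in one setting, and picked up extra cell types in another. That bears on today's job.

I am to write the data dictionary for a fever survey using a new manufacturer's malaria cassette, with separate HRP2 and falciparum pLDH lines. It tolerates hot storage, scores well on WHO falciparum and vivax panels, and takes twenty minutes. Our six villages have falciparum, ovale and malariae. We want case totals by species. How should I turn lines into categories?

Here again a label was earned against fewer alternatives than it will meet, so unexamined groups may be swept in. The pLDH antibody corresponds to the mouse driver, falciparum to the intended cells, and ovale and malariae to the nerve wrappings. I would overcount falciparum, invent HRP2-negative cases and overlook patients who may relapse.

On the Bioline P.f/P.f/P.v test, those two species can commonly give the falciparum pLDH line alone. Findings vary between laboratories, though, and my cassette may use other antibodies, so I have only a suspicion.

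I'll give each line its own column. HRP2, with or without pLDH, means falciparum, coinfection not excluded. The pLDH line alone means "malaria positive, species unresolved", counted in overall positivity but outside the falciparum total. Staff will take dried blood spots before prompt treatment that covers falciparum. I'll have these typed by four-species PCR, work out the line's specificity against malariae and ovale separately, and have ovale patients called back to be assessed for relapse prevention.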